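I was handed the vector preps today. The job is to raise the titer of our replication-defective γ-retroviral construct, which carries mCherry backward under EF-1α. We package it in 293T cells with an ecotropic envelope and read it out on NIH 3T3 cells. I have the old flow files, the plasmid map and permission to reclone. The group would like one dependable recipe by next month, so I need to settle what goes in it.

Most people would start by adding Nodamura B2, since the opposing transcripts make double-stranded RNA, and then keep it through every later improvement. But B2 only partly rescues titer. Preventing the duplex works better, and after that B2 can pull titer back down.

So I'll put a genome-sense intron 10–30 nucleotides past the EF-1α start site, carrying an antisense poly(A) signal trimmed to spare the genome. I'll choose a backbone with no splice sites flanking the packaging signal. Above all, my recipe will contain just transfer, packaging and envelope plasmids.

I should see nearly dark producers and bright targets, because the insert gets spliced away before packaging. For titer, I'll take wells under 20% red and compute fraction positive × cells seeded ÷ mL added.

The case against B2 rests on little data, so I'll run three matched pairs with and without it, evening out DNA with empty plasmid. If numbers remain low, I'll revisit missplicing. If we ever adopt VSV-G, I'll also consider spliced progeny getting back into the producers.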